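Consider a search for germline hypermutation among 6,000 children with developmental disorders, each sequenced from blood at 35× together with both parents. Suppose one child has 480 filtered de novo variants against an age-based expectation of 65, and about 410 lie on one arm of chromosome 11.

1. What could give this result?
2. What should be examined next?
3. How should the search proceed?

1. A parent's blood does not always retain every allele that parent transmits. When most blood cells lose the transmitted allele across a region, inherited variants there look new despite standard filtering.

2. Calculate each parent's ratio of heterozygous to homozygous genotypes on that arm. Expect a drop in one parent, with low-level alternate reads at many called sites.

3. With that drop, the calls are probably inherited. Exclude this trio, others like it and poor-quality trios, which distort the parental-age model. Refit before calling any child hypermutated.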